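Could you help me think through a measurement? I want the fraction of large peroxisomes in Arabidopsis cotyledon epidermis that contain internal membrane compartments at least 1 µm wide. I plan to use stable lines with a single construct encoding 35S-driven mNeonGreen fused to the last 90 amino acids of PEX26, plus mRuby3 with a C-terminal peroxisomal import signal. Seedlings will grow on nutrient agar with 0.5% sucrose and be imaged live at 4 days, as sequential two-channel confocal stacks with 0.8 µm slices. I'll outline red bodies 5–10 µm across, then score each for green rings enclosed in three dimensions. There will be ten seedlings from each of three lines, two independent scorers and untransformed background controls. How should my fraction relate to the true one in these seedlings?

If your fraction came out wrong despite clean backgrounds and agreeing scorers, I would first suspect compartments that never acquired the green label, since every line would share that blind spot. However, the PEX26 tail anchors mNeonGreen in the boundary membrane from which internal vesicles derive, so it should travel with them. After inward budding, the fluorophore faces a cytosol-derived interior, with no obvious reason to be quenched. A serious undercount would require strong exclusion from all the qualifying vesicles in many peroxisomes, which seems unlikely for this short anchor. You can look for it in your existing stacks as red-free holes without green rims.

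The other shared blind spot is geometry. A deep pocket of the outer membrane can look like a ring, and a very narrow neck would be unresolved. Your three-dimensional scoring rejects the broad indentations, so this mainly limits any claim that the compartments have pinched off. Conversely, 0.8 µm slices can miss or undersize vesicles near 1 µm. But a 5–10 µm body spans roughly six to twelve slices, larger vesicles appear in several, and you need only one qualifying ring. Losses should therefore be concentrated in bodies whose largest compartment is borderline.

Your fraction should be close to the true one in these seedlings, probably slightly low because of vesicles near the cutoff. Report it as the fraction of 5–10 µm peroxisomes in day-4 cotyledon epidermis with internal compartments at least 1 µm wide.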